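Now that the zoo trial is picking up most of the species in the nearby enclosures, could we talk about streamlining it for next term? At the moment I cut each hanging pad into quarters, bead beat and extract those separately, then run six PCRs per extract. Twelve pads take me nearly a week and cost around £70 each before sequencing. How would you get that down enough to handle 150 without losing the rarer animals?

I'd move to one extraction per whole pad and keep six PCRs. That cuts extractions and reactions by three quarters while still sampling the whole surface, which matters because rare DNA is patchy.

1. Check your existing data. If replicates were tagged separately, subsample them to see how quickly the rarer animals drop out.
2. Replace cutting and bead beating with a soak. Rotate each pad overnight at 56 °C in just enough lysis buffer with proteinase K, typically 2 to 5 ml, then squeeze it out in a disposable syringe. For dry cotton pads, I'd use DNeasy Blood & Tissue, which may recover more vertebrate species than bead beating kits do.
3. Purify all the lysate. Scale up the binding buffer, load one column on a vacuum manifold and elute in 60 to 100 µl. Work in batches of 23 plus a blank.
4. Run 12.5 µl PCRs in plates, with 2 to 3 µl of template, using tagged primers so you can pool before cleanup.
5. Validate on six to eight pairs of adjacent pads, old method against new. Compare rare species detections and check for inhibition, as the extracts will be more concentrated.

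I'd budget roughly £20 to £25 per pad and three weeks of bench work. If rare species slip, try eight PCRs, then restore bead beating. If you only need a site species list, three or four PCRs may do, because neighbouring pads cover each other's misses.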